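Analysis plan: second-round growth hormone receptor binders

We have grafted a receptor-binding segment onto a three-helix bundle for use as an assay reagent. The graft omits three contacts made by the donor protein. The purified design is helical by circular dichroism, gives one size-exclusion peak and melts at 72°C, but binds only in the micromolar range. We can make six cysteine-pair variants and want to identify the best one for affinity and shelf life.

Binding data like ours arise from a population of conformations, only some of which fit the receptor. In a simple model, apparent KD = intrinsic KD / f, where f is the binding-competent fraction. Helicity, elution profile and melting temperature do not measure f, so our bundle may have shifted or splayed helices. Because helices are stiff, tying their far ends could reposition the motif. Such a disulfide can improve affinity more than tenfold and beat motif-adjacent ones, so we will treat no position as neutral.

1. We will mutate the three omitted contacts in the donor protein and use that mutant's KD as our target. If the parent already matches it, we will expect less gain.
2. We will search the whole bundle for interhelical pairs with Cβ separations of about 3.5–4.5 Å and modeled χ3 near ±90°, preserving receptor contacts and residues that shape the motif.
3. We will reserve two constructs for scaffold-only pairs joining the far ends of the helices entering and leaving the motif. Two more will have pairs near the graft junctions, and two will tie the motif to the third helix.
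4. We will measure every variant alongside the parent, including any intended only for storage stability. After scouting from 5 nM to 50 µM, we will center a separate twofold series on each protein's estimated KD, allowing time for slower dissociation.
5. We will exclude disulfide-linked dimers by nonreducing SDS-PAGE, then rank by affinity and off-rate, since melting temperature does not establish correct geometry. We will treat a large gain in a monomer as plausible, compare it with our target and, if possible, solve the complex structure.

Evidence for distant crosslinks is thin, and their mechanism is inferred. This panel will show whether they help our bundle. Any later use as an immunogen would require separate testing.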